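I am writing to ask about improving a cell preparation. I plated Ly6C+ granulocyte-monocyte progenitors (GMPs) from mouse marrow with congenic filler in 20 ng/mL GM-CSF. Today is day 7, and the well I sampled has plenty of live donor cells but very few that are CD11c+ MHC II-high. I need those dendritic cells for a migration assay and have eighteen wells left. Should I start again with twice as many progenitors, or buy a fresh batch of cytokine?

Keep the wells you have, because scarce dendritic cells (DCs) are normal at this stage. A one-week peak is characteristic of monocyte-dendritic cell progenitors. Ly6C+ GMPs, like other GMPs, give their best DC yield after the second week. The delay seems intrinsic, so doubling the input or changing the cytokine is unlikely to shorten it.

Continue to day 21, replacing half the medium with fresh GM-CSF medium every three to four days. Provisionally schedule the migration assay within days 16–21. That window comes from one laboratory, so sample spare wells on days 14, 17 and 21 to locate your own peak. Multiply the live count by the donor fraction and the DC fraction among donor cells, and judge by that total.

At harvest, pipette gently to leave macrophages attached, and sort live donor CD11c+ MHC II-high cells. They should be mostly CD32b-positive, provided your CD16/32 block does not mask the stain. Keep the MHC II gate strict, because the intermediate precursors also carry CD32b.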